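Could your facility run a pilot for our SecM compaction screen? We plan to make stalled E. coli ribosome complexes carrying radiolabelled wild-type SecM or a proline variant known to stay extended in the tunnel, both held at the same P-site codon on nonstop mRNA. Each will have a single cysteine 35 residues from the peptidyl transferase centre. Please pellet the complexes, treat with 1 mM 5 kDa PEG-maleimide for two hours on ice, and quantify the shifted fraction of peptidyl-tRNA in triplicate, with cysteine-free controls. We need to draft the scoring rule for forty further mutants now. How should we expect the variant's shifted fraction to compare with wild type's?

The simple expectation is that compact wild-type SecM holds its cysteine inside the tunnel, while the extended variant pushes it out and gives a larger shifted fraction. That only works if the two positions straddle the region where PEG-maleimide loses access.

At roughly 3.4 Å per residue, 35 extended residues span about 120 Å, against a tunnel of roughly 80 to 100 Å that widens at its mouth. Converting five to ten residues into helix would remove about 10 to 20 Å. Real chains meander, but even the compact one could therefore leave its cysteine at or beyond the exit. Two hours with 1 mM maleimide is also a generous exposure for an accessible thiol, even on ice, so moderately different reaction rates could reach the same endpoint. Compaction could be entirely real and produce no difference in shift.

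Holding both chains at the same codon removes a change in stall position as an explanation, and scoring peptidyl-tRNA excludes hydrolysed chains. The cysteine-free controls cover labelling elsewhere. None of these shows that position 35 responds to compaction, however. A low shift there could also reflect oxidation or contact with the ribosome surface, so I could not automatically read it as a shorter chain.

I expect the variant and wild type to give similar, substantial shifted fractions, with at most a modest excess for the variant. My confidence is moderate, because the accessibility boundary is not sharp. I would add cysteines at about 27, 30 and 32 residues to the pilot in both backgrounds, and take early time points. The draft rule should score increased labelling as extension only at a position and time that reproducibly separate the two references. Until then, a mutant matching wild type at position 35 should be recorded as uninformative.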